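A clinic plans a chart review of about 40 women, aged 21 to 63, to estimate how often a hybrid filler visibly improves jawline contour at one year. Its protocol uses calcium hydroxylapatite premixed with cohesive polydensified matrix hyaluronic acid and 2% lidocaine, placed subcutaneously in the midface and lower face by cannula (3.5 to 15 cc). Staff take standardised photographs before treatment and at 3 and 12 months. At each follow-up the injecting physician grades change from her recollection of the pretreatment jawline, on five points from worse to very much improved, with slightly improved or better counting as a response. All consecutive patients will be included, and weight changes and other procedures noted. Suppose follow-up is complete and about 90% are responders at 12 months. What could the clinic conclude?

The injector is judging her own work against a year-old memory, and even “slightly improved” counts as success. Hopeful scoring need only move a patient from unchanged to the next category to create a responder, and this bias acts on every patient. Complete follow-up cannot correct it. Lasting improvement is plausible with this filler, but the true rate could be substantially lower.

The clinic can conclude only that the injector considered about 90% improved. To estimate visible improvement, it should have independent assessors grade the existing baseline and 12-month photographs on a validated jawline scale, in random order and blind to visit.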